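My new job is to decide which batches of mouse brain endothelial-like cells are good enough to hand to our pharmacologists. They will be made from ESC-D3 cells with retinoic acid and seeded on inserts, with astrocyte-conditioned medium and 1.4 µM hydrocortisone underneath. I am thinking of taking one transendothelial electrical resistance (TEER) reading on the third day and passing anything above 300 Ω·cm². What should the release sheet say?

If I write that rule, I will reject good cells. This preparation settles near 400 Ω·cm² at about day 7, and on day 3 it has not yet got halfway. The threshold can stay, but the date has to move. An early verdict suits human iPSC cultures that peak at two days, and mine do not behave that way.

The sheet should first confirm the things that set the final resistance. All-trans retinoic acid must be present at 10 µM through endothelial differentiation and insert culture, or I can expect only about 100 Ω·cm². The coating should be 80 µg/mL collagen IV plus 20 µg/mL fibronectin, which roughly doubles TEER relative to laminin-511. Each insert needs 1 × 10⁶ cells/cm² and fresh medium every day.

I will log early readings, corrected for a coated empty insert, without failing anything. A curve that flattens below 300 will send me back to the retinoic acid, coating and seeding. Inserts that flatten at or above it will go to the pharmacologists on day 7 or 8, for use by day 10.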